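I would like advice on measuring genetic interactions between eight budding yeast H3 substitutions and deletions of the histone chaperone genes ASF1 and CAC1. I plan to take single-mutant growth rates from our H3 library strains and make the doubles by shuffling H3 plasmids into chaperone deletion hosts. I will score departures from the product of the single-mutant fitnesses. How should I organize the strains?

Some histone alleles grow differently in library strains than on plasmids in another host, so your design could score that difference as a chaperone interaction. Nobody yet knows which version to prefer.

Integrate each allele, and a wild-type cassette in parallel, at HHT2-HHF2 in one verified haploid background, then cross in the HHT1-HHF1 deletion. Compare several independent, sequenced integrants with that control, and confirm that their phenotypes segregate with the alleles. Cross the chaperone deletions into these strains, and calculate every interaction from the resulting matched wild types, singles and doubles.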